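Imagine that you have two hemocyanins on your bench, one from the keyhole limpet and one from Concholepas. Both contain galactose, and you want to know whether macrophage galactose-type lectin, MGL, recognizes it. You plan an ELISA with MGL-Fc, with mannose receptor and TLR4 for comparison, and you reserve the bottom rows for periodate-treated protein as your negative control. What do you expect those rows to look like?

Most of you will say blank. For mannose receptor and TLR4, the signal does go down. But MGL binding to the keyhole limpet protein goes up, from low to substantial. Your negative control beats your sample! Concholepas hemocyanin binds MGL neither before nor after oxidation, so merely containing galactose is not enough.

Why the rise? Perhaps damaging the outer sugars uncovers galactose underneath, or perhaps the new aldehydes and crosslinks improve coating, clustering or capture. Either way, you have made a chemically modified ligand, and you cannot conclude that whatever binds it ignores sugar.

Now take another aliquot and digest it with PNGase F. Mannose receptor and TLR4 binding fall again, but MGL binding stays about where it began. Some glycan survives the enzyme too, yet the comparison tells you that the rise belongs to periodate.

So redraw your plate. Give each hemocyanin native, oxidized and digested wells, coat them at equal concentration, and put all three receptors across the whole set.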